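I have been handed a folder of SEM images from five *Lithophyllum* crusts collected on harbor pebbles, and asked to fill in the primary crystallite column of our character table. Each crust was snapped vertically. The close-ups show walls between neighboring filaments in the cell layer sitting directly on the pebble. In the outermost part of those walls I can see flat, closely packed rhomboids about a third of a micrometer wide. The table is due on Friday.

Can I enter what I see? Shape becomes misleading in the perithallus, and usually the epithallus, where a plate-bearing specimen can look granular. These cells sit on the pebble, though, so they are primary hypothallus, where the plates are clearest. Nothing needs reimaging. I will read the face-on crystallites in several cells per crust and enter "rhomboidal" where they agree, with the tissue alongside. Labs have had mixed results with this tissue, so that agreement among cells is worth checking as I go.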